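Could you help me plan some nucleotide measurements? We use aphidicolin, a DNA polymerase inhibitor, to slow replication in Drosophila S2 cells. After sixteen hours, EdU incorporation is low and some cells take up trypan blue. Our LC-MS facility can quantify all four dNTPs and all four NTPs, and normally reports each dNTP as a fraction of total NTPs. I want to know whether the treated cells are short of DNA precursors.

Expect some dNTPs to accumulate, because aphidicolin cuts consumption without directly inhibiting ribonucleotide reductase. Findings are mixed across systems, including which dNTPs rise, so test that expectation on all four.

Your biggest decision is the denominator. Dead cells contribute biomass after losing their nucleotides, while rising NTPs shrink your facility's fractions. Either can imitate a shortage.

1. Sample several doses and earlier times, including the mildest treatment that slows replication. Record viability, intact cell counts and DNA content.
2. Extract equal cell numbers in ice-cold 10% trichloroacetic acid with 15 mM MgCl₂, and request absolute amounts of all eight nucleotides.
3. Compare summed NTPs per intact cell between groups.
4. If they match, calculate R = (treated dNTP/ΣNTP) ÷ (untreated dNTP/ΣNTP). If they differ in either direction, compare dNTPs per intact cell. Report the absolute amounts regardless.

Increases in most dNTPs argue against general starvation, whereas several marked decreases suggest restricted supply. One modest decrease cannot establish that. Also look for a buildup in early S phase, which can shift average pools by itself.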